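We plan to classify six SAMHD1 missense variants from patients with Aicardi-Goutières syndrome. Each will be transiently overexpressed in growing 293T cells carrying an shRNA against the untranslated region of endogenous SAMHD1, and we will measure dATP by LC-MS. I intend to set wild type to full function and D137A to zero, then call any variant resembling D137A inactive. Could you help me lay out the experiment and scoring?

Use the catalytic-site mutant D207N to define zero. Although purified D137A is reported to tetramerize and hydrolyse dNTPs poorly, overexpressing it in cycling, SAMHD1-knockdown 293T cells lowers dNTPs to somewhere between vector and wild type. Your proposed scale could therefore label a patient variant inactive when it still depletes dNTPs. D137A does not give the same result in every laboratory, so include it as a test sample and see what it does in yours.

1. Prepare wild type, D207N, D137A and the six patient variants in one backbone, along with the empty vector. Confirm the knockdown.

2. Transfect the whole panel in three independent experiments, keeping DNA amounts and cell density equal and the cultures dividing.

3. Harvest at 48 hours. Divide each sample between dATP measurement, normalized to cell number, and a SAMHD1 blot.

4. Accept an experiment only if wild type lowers dATP and D207N matches empty vector. Otherwise, troubleshoot and repeat it.

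5. Within each experiment, calculate relative depletion as (dATP with D207N − dATP with variant) / (dATP with D207N − dATP with wild type). This puts D207N at zero and wild type at one. Show all three values for each variant.

6. Examine D137A. If it lowers dATP, list it as a depleting variant. If it matches vector at expression comparable to wild type, you need no longer expect partial depletion in your setup. D207N defines zero in both cases.

7. Read each patient variant alongside its blot. A score near zero with little protein cannot separate lost activity from low abundance. Do not assign a class from a mutation's position either, since the oligomerization mutant L428S/Y432S also lowers dNTPs in this system.

8. Describe the classes as dNTP depletion under overexpression, and assay any other function of interest, such as LINE-1 restriction, separately.

Reserve the label "non-depleting" for well-expressed variants that match D207N and empty vector.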